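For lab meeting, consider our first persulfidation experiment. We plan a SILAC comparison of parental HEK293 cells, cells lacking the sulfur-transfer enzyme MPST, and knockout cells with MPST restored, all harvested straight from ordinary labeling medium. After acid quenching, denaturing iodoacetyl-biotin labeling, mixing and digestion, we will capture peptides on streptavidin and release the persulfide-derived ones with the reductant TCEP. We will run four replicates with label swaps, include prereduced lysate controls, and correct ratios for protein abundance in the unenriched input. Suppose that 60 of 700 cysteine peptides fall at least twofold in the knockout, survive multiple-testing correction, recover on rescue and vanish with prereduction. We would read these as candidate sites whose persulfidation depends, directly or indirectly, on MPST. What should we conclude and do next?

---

Each ratio here compares how much of a cysteine peptide came off the beads in TCEP. The intended route is that a persulfide reacts with iodoacetyl-biotin, forming a disulfide that TCEP later cuts, while ordinary thiols form thioethers and stay bound. The extra sulfur remains on the bead, so we infer it from release. What else could halve that release?

Less protein could, but we correct against input. A labeling bias should show up in the swaps, and a clonal quirk should not recover when MPST is restored. Unequal capture is unlikely because the samples are mixed beforehand. Acid quenching and denaturation limit sulfur transfer after lysis, and since no sulfur donor was added, we aren't looking at a response to an artificial dose. With 640 peptides not meeting our criteria, a uniform recovery difference also looks a poor explanation.

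An ordinary disulfide is harder to dismiss. A peptide could ride onto the beads linked to a biotinylated partner, come off in TCEP, and vanish with prereduction. But that requires the partner to carry another, free cysteine within the same digested fragment, and the linkage to fall with MPST loss and return on rescue. That could happen at individual sites. It seems a strained explanation for most of sixty, particularly as MPST is known to form a persulfide and pass its sulfur to other thiols. Simple disulfides without a biotin would wash away.

Could MPST be acting through thioredoxin or small sulfur carriers instead of touching these proteins? Certainly, but our wording already allows indirect dependence. We also aren't claiming occupancy, function or chemical proof at every site, and calling them candidates leaves room for the occasional passenger. A peptide with several cysteines simply nominates more than one position.

None of these alternatives overturns the reading, and I'm fairly confident in the set as a whole, though less so in any single member. Run the experiment as designed, report the sixty as candidate sites of MPST-dependent persulfidation if they appear, and take the strongest into site-level follow-up.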